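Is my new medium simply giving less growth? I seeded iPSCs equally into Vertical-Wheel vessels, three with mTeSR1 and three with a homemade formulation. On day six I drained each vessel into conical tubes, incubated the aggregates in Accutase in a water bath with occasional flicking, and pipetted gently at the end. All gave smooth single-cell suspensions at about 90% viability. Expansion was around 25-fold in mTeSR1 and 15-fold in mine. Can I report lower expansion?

Yes, you can report it for this line and feeding schedule.

A lower yield after changing medium needs extra investigation when aggregates are dissociated by stirring in a small volume of enzyme inside the reactor. That step can lose a large share of the cells, possibly through shear, while the remainder still look viable. One then checks the harvest against a sample gently digested in a tube.

You digested the entire culture gently in tubes. The wheel never acted on cells in enzyme, so that reference sample would only repeat what you have already done. Your counts are a reasonable measure of what grew.

Divide viable cells harvested by viable cells seeded for each vessel. Plot all six values, compare their logarithms between media with a Welch t-test, and back-transform the difference to give an expansion ratio with a confidence interval. Treat the vessel as the replicate, averaging any repeat counts first. State how you fed the cultures and whether the cells had been adapted to your formulation, since either can affect growth.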